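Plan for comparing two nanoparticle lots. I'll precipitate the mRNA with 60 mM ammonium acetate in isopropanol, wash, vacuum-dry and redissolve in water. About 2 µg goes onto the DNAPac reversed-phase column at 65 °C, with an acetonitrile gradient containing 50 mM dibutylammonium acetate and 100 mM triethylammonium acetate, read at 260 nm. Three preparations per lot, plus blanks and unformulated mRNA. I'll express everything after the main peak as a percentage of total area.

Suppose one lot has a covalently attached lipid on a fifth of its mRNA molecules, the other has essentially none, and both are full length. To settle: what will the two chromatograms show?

The unmodified lot should give one main peak at the same retention time as unformulated mRNA, with almost nothing after it. The modified lot should give that same peak, reduced to about 80% of the total area, followed by a late peak or cluster holding about 20%.

The alkylammonium ions pair with the phosphate backbone, so ordinary mRNA is retained mainly according to length. Both lots are full length, so their main peaks will coincide. An attached lipid adds very little mass, but its long hydrocarbon chains bind strongly to the stationary phase, and more acetonitrile is needed to release the molecule carrying it. Different lipid fragments, attachment sites or numbers of adducts may broaden the late material, so I'll integrate the whole region as planned. Running at 65 °C melts most secondary structure, which keeps folded forms from contributing much there.

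Could the precipitation lose the modified molecules along with the free lipid? That would require the attachment to make them soluble in isopropanol. One lipid of several hundred daltons cannot do that to a polyanion of hundreds of thousands of daltons, so modified and unmodified mRNA should pellet together. Unattached lipid mostly leaves in the supernatant and wash, and any traces absorb little at 260 nm.

The area percentage should also track the fraction of molecules modified. Absorbance at 260 nm comes from the bases, and altering one or a few among so many leaves the response per molecule practically unchanged. The entire transcript moves with its lipid, so a fifth of the molecules gives a fifth of the area.

Across the three preparations, I expect roughly 20% late-eluting area for the modified lot, against a value near zero for the other, matching whatever small tail the unformulated control shows.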